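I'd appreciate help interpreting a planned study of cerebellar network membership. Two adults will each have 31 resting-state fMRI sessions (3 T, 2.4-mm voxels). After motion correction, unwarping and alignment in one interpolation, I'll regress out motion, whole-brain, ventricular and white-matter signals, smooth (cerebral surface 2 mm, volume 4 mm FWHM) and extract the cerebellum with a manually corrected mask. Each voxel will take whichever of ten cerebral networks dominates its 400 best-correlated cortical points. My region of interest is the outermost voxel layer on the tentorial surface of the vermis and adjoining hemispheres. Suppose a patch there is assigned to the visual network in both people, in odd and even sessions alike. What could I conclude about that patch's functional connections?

The tentorial surface of the cerebellum lies directly beneath ventral occipital and temporal cortex, including the lingual and fusiform gyri. In many places, only the thin tentorium and a little cerebrospinal fluid separate them, a gap comparable to one 2.4-mm voxel. Partial volume, interpolation, residual distortion and signal from nearby veins can all put visual cortical fluctuations into the outermost cerebellar layer. Smoothing adds more: a 4-mm FWHM kernel gives a point 2.4 mm away roughly 37% of the central weight. Because the mask is applied afterwards, even a perfect outline retains signal that has already crossed the boundary.

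Only a modest admixture is needed to change the label. Cortical fluctuations are generally stronger than cerebellar ones, and true cerebrocerebellar correlations are weak. Borrowed signal correlates with both its source and the rest of the highly coherent visual network, so it can readily dominate the top 400 points. Whole-brain, ventricular and white-matter regression will not remove such a local signal. Agreement between session halves and people offers no protection, because the same anatomy and processing reproduce the same contamination.

The patch therefore could not be said to connect functionally with the visual network. Its likeliest explanation is spillover from overlying cortex, with its own affiliation left unknown. The analysis should be repeated on unsmoothed data, or with masking before smoothing, and with the time courses of cortex within roughly 7 to 10 mm regressed out. Correlations that peak immediately across the tentorium, fade with distance from the cerebrum and ignore cerebellar folding would indicate spillover. A visual assignment that survives these steps and extends into cerebellar grey matter well away from the boundary would support real coupling. Disappearance after regression would not strictly exclude such coupling, since regression also removes truly shared signal.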